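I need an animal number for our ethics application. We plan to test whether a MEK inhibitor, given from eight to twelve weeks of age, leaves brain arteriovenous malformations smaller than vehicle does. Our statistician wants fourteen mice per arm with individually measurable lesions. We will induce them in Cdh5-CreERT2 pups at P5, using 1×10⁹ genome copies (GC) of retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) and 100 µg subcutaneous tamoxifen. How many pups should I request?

Change the vector dose first, because it determines how many mice will be usable. Although 1×10⁹ GC is little for widespread gene delivery, each malformation needs only a rare initiating event. You would get something like sixty per brain and lose animals early, leaving a selected group of survivors to treat. Extra pups would not fix that.

Choose the dose from the mean count you want, λ ≈ dose/(1.6×10⁷ GC). About 3×10⁷ GC gives λ near 1.9 and should allow survival to adulthood.

Then calculate pups = required mice/(survival fraction × fraction with a lesion). With Poisson counts, the last term is 1 − exp(−1.9), or 0.85. Assuming 80% survival, 14/(0.80 × 0.85) rounds up to 21 Cre-positive pups per arm. Request those 42 plus a margin, along with Cre-positive controls given empty vector and tamoxifen.

Also request animals for a pilot of your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. The dose rule has little data behind it, so update the calculation with your own whole-brain counts and twelve-week survival.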